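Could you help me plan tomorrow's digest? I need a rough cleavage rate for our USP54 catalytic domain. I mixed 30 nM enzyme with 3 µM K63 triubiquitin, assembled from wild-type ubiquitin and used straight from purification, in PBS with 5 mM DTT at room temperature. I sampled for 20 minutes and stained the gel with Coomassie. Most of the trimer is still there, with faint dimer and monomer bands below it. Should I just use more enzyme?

Faint products beneath a strong trimer band arise when only a small share of the substrate has been cut, as you would expect with little enzyme and a short incubation. Adding more USP54 would be a mistake if the chains carried FlAsH, because that dye impairs the enzyme and extra protein hides the interference. Your chains are plain ubiquitin, stained only after the reaction, so go ahead and increase it.

1. Raise USP54 to 300 nM, keeping your substrate concentration, buffer and temperature the same.
2. Take a zero sample, then stop aliquots in SDS sample buffer at 1, 2, 5, 10, 20, 40 and 60 minutes. Shift these times if you miss the early, low-conversion phase.
3. Resolve them on a 4–12% Bis-Tris gel and stain as before.
4. Divide each trimer intensity by its starting value, fit to exp(−k_obs·t), and report an apparent rate along with the conditions.

Diubiquitin should build up, since USP54 cuts it more slowly. This gel cannot tell you which bond goes first, but it will give the rough rate you need.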